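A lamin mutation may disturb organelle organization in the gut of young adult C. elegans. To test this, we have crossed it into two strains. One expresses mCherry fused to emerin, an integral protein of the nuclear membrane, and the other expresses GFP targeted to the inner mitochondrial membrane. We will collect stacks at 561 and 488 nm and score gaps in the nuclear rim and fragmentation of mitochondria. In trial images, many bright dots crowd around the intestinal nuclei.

The two strains will be prepared differently. The dots are probably autofluorescent gut granules, which could conceal gaps in live images of the rim. Heat nearly eliminates their fluorescence and generally preserves nuclear membrane reporters, so the emerin strain will be fixed. Mitochondrial reporters, even membrane-bound ones, become dim or disorganized, which could mimic fragmentation. That strain will be scored live in granule-free regions.

Emerin worms will be rinsed in S medium without levamisole, since the drug can elongate nuclei during fixation. We will add about 1 ml of 95°C water to the settled worms, cool promptly and mount them on agar. The exposure will be the shortest effective one in a pilot running from a few seconds to a minute.

Evidence for the method is limited, so live siblings and untagged animals will be imaged that day at unchanged settings. Untagged gut intensities should yield (fixed − background)/(live − background) far below one. Gaps will be scored only if unobscured rims show the same brightness and pattern in fixed and live worms of each genotype.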